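Reading quickly, I'd have said that a virus which grows poorly in airway cultures is simply a less fit strain. But a passaged stock can lag at one dose and keep pace at a lower one. The deficit probably comes from defective particles in that preparation, which titration doesn't register.

Antimycin A tells a similar story. One lot of this respiration blocker can arrest heart-derived cells while others let them grow, though a stress marker rises with all of them. That difference is unexplained. Both times, something belonging to the batch looks like biology, and the routine check misses it.

Now for my own job.

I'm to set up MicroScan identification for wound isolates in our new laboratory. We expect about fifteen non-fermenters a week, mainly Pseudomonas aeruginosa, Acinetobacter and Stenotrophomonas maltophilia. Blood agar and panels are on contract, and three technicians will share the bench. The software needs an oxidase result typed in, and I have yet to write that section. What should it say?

If I just write "perform oxidase", whichever brand we order becomes my single stock or lot. Passing P. aeruginosa and Escherichia coli would reassure me no better than the titre or the marker. The analogy can't tell me which species is vulnerable, but S. maltophilia is known to read positive with some products and negative with others. The positive entry alone can make MicroScan issue another non-fermenter's name, so we would under-report it.

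I'll specify two manufacturers' products, compared on the controls and at least ten confirmed S. maltophilia, using the same overnight cultures and each maker's timing. Whichever reads that species negative while catching the positive control will govern the entry. I'll save any discordant isolate for checking new lots. Technicians will test suspect positives with both products, keep those confirmed, and recalculate from the original wells whenever the entry changes.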